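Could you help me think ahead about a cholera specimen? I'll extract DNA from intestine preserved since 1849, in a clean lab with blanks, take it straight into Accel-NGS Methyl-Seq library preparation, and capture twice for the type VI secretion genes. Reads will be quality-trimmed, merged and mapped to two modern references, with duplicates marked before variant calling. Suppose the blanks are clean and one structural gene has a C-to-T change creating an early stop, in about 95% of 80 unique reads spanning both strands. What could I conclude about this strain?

Let's start with what that much time does to DNA. Cytosine deaminates to uracil, which reads as thymine, so a C-to-T change is exactly what we would distrust. Going straight into the Methyl-Seq kit involves no bisulfite conversion, but its uracil-tolerant chemistry will preserve the natural damage in our reads.

Could that give us 95%? Damage strikes molecules independently, reaching perhaps tens of percent at fragment ends and roughly a few percent internally. Our site should sit at different positions in different fragments. The strands give us an even better test. Where one strand carries C, its partner carries G, and deaminating the C does nothing to that G. This single-stranded preparation preserves strand identity, so finding T on one original strand and A on the other means that the base pair itself differs. Damage cannot reasonably explain about 76 of 80 molecules agreeing across both strands.

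We should also consider the short, low-complexity tail that this kit adds to fragments. Quality trimming will not remove it, so it can cause terminal mismatches and let some duplicates escape marking. We should clip it, roughly ten bases at the affected end, and check that the variant persists within read interiors. Tails would not place the same substitution at one site across many staggered fragments. Reads from a related organism are similarly unlikely to supply nearly all the coverage if the flanking sequence matches V. cholerae in both alignments.

We can conclude that the dominant strain in this specimen really carried a premature stop in that gene. If it removes much of an essential structural component, the strain probably could not assemble a working type VI system. That functional step remains an inference, dependent on the gene and the stop's position, and one specimen cannot tell us how widespread the mutation was in 1849.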